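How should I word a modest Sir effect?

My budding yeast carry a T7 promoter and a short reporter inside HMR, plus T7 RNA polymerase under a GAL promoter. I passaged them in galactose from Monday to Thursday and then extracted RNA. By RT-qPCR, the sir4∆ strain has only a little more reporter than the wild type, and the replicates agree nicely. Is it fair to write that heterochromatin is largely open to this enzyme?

Small differences like this can arise when the polymerase has had generations to work on the silent locus. The initial block is strong, but RNA gradually appears in SIR+ cells, and repression on the order of a hundredfold can dwindle to a few-fold. Abundant polymerase may be catching brief openings, although nobody has established the mechanism. Your cultures describe long-term escape, so hold off on that sentence.

Repeat with cells kept away from galactose, even on plates. Grow triplicates under selection in 2% raffinose, which permits quick induction. At OD600 0.7, withdraw a baseline aliquot and bring the remainder to 2% galactose. Take more at 30 minutes and at 1, 2, 4 and 8 hours, diluting with warm inducing medium as they grow.

Using random-primed cDNA, normalize the reporter to a control transcript and divide mutant by wild type. Check by immunoblot that polymerase levels match. If exposure explains your result, sir4∆ will be high around two hours while the wild type is still nearly flat. Report that ratio together with its time.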